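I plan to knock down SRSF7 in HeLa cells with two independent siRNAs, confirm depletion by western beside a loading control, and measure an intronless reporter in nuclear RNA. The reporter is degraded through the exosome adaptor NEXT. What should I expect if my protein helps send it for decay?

You're removing a whole protein to test one role, which can mislead when other machinery depends on that protein, because both losses get counted as one. The related factor SRSF3 is a case in point. Its knockdown in HeLa cells also lowers the NEXT subunits RBM7, ZCCHC8 and MTR4, so even a transcript that it binds may rise indirectly. Anyone depleting SRSF3 should blot for those three and acknowledge that route.

That explanation requires NEXT to fall, however, and SRSF7 knockdown in HeLa cells spares it. If SRSF7 is needed for efficient decay of your reporter, expect more nuclear reporter with both siRNAs than with the control. Run the knockdown and western as you describe them.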